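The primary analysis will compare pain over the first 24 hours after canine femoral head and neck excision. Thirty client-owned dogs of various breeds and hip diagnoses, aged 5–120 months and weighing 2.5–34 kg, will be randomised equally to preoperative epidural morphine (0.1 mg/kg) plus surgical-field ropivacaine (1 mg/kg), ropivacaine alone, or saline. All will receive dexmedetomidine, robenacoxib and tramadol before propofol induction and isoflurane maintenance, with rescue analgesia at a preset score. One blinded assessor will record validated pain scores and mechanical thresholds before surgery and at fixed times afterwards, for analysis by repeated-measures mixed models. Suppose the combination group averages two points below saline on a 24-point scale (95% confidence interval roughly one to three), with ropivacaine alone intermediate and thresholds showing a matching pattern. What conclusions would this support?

This result would support the conclusion that epidural morphine plus ropivacaine modestly reduces pain over 24 hours compared with saline, on top of the shared analgesia. Groups of ten varied dogs will differ somewhat, but randomisation makes those differences a matter of chance, which the confidence interval already allows for. Preoperative measurements also let the model account for starting pain and sensitivity. Blinded scoring and matching thresholds strengthen the finding, while rescue analgesia would tend to narrow the gap. We will report a benefit of about two points, plausibly one to three. Ropivacaine's intermediate position would suggest a partial benefit, with its differences from the other groups judged on their own intervals.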